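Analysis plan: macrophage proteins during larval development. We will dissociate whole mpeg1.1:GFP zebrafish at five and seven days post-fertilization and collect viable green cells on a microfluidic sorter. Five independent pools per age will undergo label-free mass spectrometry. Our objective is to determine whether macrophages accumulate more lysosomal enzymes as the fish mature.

Metaphocytes, neutrophils, dendritic-like cells and NK-like cells already express *mpeg1.1* by day five. Their proteins will enter any GFP-defined lysate, however strictly we exclude autofluorescence, so changing proportions could resemble maturation.

We will therefore also require a red *mfap4* reporter. Because this gate is unproven, pilot qPCR must show depletion of *epcam*, *mpx*, *eomesa* and especially dendritic-like *flt3* relative to total green cells at both ages. We will count remaining contaminants by in situ hybridization, then fix the gates. Should validation fail, we will attribute results only to mpeg1.1-positive cells.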